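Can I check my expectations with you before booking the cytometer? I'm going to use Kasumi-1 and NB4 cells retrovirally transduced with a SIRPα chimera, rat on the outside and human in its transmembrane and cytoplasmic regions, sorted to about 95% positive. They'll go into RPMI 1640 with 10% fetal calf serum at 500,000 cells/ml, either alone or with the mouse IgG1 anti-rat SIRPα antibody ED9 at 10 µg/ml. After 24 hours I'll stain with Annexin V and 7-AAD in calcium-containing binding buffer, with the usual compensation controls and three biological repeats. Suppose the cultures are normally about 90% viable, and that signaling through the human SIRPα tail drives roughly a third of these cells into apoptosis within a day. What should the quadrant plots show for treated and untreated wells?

I'll begin with the cells available to respond. If 90% are viable, 95% carry the chimera and a third of those enter apoptosis, about 28 to 30% of the whole population should leave the live quadrant.

My first question is whether the receptor would already be firing without antibody, since these cells carry its ligand, CD47. That could raise background death or select resistant cells. However, CD47 recognition is strongly species dependent, and human CD47 should engage the rat ectodomain poorly. Your 90% resting viability also argues against substantial ongoing killing. ED9 binds the rat portion, and the human tail can couple to the cells' own signaling machinery, so the design makes sense.

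I also wonder about Fc receptors, because mouse IgG1 can bind CD32 on myeloid cells, and untreated wells don't control for that. To explain this result, though, Fc binding alone would have to kill nearly a third of the cells, which is unlikely for soluble IgG1 at 10 µg/ml. It might help cluster the chimera, but that would still produce signaling through its tail. ED9 on parental or empty-vector cells would firm up the attribution without changing my prediction.

With Annexin V on the horizontal axis and 7-AAD on the vertical, I expect untreated wells of both lines to show about 90% in the lower left, with the remainder mostly in the two right quadrants. ED9 wells should show roughly 60% in the lower left and 35 to 40% Annexin V positive, divided between early apoptotic cells in the lower right and late apoptotic cells in the upper right. That split depends on how quickly death proceeds, so I would compare their sum. The upper left should remain nearly empty in both conditions.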